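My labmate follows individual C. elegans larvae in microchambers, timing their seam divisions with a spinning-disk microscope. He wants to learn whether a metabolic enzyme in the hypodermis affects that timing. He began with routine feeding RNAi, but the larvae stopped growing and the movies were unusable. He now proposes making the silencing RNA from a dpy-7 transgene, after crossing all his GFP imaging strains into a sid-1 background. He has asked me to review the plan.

Most people would start with those crosses, reasoning that systemic RNAi must reach a tissue touching its source. Yet an intron-spaced hairpin can strongly silence hypodermal GFP while the seam stays bright in worms with normal transport. He should begin with his existing strains.

The promoter deserves more attention. Native dpy-7 is weakly active in dividing seam cells, the very cells he films. Whether this causes knockdown is untested, but sid-1 could not prevent it. I would revise the plan as follows.

1. Switch to dpy-7syn1, the hypodermis-specific version with two altered GATA sites. For a seam comparison, fuse the first srf-3 intron to minimal pes-10.
2. Follow the promoter with an outron, the sense arm, an intron spacer, the antisense arm and the p10 3′UTR.
3. Make both arms from one exonic PCR product of a few hundred base pairs without BpiI or Esp3I sites. One vector entry site for each enzyme, with non-palindromic overhangs, allows both insertions in a single Golden Gate reaction.
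4. For each driver, first film a GFP hairpin line with reporters in both tissues and a red co-marker.
5. Fix laser power and exposure for each tissue on non-carrier siblings, imaged on the same schedule. Avoid saturation, which could conceal seam dimming.
6. Record each larva's signals as absent, reduced or unchanged, since carriers vary.
7. Target the enzyme and compare division timing with non-carriers, confirming that the larvae keep growing.

Other labs' findings are mixed, and RNA made in neurons or the pharynx can spread. The case for seam sparing is qualitative and allows modest knockdown, while the reverse confinement has only indirect support. He should therefore check every promoter, array dose and stage he uses. The sid-1 cross becomes useful if the neighboring reporter fades, because recovery would implicate transport and continued fading would suggest leakage.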